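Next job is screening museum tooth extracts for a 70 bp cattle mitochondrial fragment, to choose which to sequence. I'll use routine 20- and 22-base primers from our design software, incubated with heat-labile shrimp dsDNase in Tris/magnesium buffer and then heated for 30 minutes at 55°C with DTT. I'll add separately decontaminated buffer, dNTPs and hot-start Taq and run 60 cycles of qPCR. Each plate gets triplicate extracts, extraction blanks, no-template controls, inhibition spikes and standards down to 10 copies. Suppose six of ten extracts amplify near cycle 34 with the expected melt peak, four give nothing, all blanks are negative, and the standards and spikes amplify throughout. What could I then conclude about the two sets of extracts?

Shrimp dsDNase cuts duplex DNA and largely spares single strands, and heating with DTT inactivates it before it meets any template. Could it cut my primers where they fold or pair? That would require reasonably stable duplexes, which design software selects against. Any damage serious enough to affect the screen would also show in the standards, which use the same primers. They amplify down to 10 copies, so the treated primers are sensitive enough.

I can conclude that the six positive extracts contain amplifiable DNA matching the cattle target by melt peak. Cycle 34 suggests roughly tens of copies per reaction, and the standard curve will give the actual estimate. The negative blanks argue against contamination from reagents or extraction.

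The other four have no detectable target. Their spikes amplified, so inhibition does not explain this, and they probably hold fewer than about 10 intact copies per aliquot. They could still contain shorter fragments, and a negative does not show that a tooth is from another species. I'll send the six positives for sequencing.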